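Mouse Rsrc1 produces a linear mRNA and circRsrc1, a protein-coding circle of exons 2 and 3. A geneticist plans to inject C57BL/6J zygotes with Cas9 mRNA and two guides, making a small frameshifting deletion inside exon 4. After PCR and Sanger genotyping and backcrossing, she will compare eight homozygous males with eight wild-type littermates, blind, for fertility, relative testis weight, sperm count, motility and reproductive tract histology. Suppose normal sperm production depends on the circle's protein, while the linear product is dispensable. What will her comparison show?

The circle forms when the end of exon 3 is back-spliced to the start of exon 2, using those splice sites and sequences in the flanking introns. A frameshift in exon 4 acts later, during translation of the linear mRNA, truncating its protein and probably triggering nonsense-mediated decay. The circle contains no exon 4, so its coding sequence is unchanged.

Because both RNAs come from one precursor, could the edit also reduce circle production? It would have to disturb transcription or back-splicing, and a small deletion inside exon 4 leaves the promoter, the relevant splice sites and both flanking introns intact. Decay of the finished linear mRNA does not remove separate circles. Loss of the circle is therefore unlikely, and its protein should still be made.

The mutants thus lose only the dispensable product. The eight homozygous males should be fertile, with relative testis weight, sperm count, motility and reproductive tract histology comparable to those of their wild-type littermates.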